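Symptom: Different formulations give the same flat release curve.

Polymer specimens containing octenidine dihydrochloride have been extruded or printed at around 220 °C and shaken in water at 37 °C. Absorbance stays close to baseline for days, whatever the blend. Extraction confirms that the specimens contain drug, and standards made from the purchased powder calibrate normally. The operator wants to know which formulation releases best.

Likely cause: The water may be limiting release. Processing heat can make this salt sparingly soluble without destroying its antimicrobial activity, so the purchased powder is a poor guide. A PLA:PEO blend that yields next to nothing in water may give up nearly everything in surfactant.

Remedy: Put some drug through the specimens' full heating history. Dissolve 20 g Tween 20 in 980 g water and measure the heated drug's solubility in it at 37 °C. Repeat the release test in this medium, starting at 20 mL per specimen and ensuring that volume ≥ 3 × drug load / heated-drug solubility. Run water and culture medium alongside. Read at 280 nm with standards in each medium and drug-free specimens as blanks.

Interpretation: A large rise with Tween points to a limit set by the medium. If release stays low and the drug remains extractable, the polymer is retaining it.

Cautions: Surfactant probably overstates delivery to a wound and may also act by wetting the polymer. Support for this diagnosis is thin, so compare solubility before and after heating.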